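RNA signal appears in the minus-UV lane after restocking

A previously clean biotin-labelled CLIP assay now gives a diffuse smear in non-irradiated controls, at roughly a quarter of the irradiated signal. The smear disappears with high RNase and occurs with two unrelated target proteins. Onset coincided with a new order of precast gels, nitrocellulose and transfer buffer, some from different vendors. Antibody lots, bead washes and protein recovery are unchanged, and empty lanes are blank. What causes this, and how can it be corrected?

The likeliest cause is that the new nitrocellulose retains free RNA. Some non-crosslinked RNA survives the bead washes, and although the transfer enriches for protein-bound RNA, it leaves a remainder of free RNA that varies with the membrane product. RNase sensitivity and blank empty lanes show that the signal is RNA from the samples, and its appearance with two unrelated targets points to a shared step. Return to the previous membrane product, and check that the replacement is not nylon or a nylon blend.

The transfer buffer is the next suspect, since higher ionic strength can favour RNA retention. Check its formulation, dilution and methanol content, and remake it as before, typically Bis-Tris transfer buffer with 10% methanol, run cold at 30 V overnight. The gels are least likely, but a different percentage or chemistry can move free RNA into the region of interest. Neutral 4 to 12% Bis-Tris gels in MOPS buffer are the usual choice.

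One transfer should settle the membrane question. Load duplicate sets of plus-UV and minus-UV samples on one gel, each with a lane of protein-free, biotinylated RNA fragments. Transfer one half to the new membrane and the other to the old type, borrowed if necessary, then develop and image them together without saturation. Measure the region you would excise and subtract local background. A lower minus-UV to plus-UV ratio on the old membrane confirms the cause, with under about a fifth as a rough target. If both halves are dirty, swap the buffer next and then the gel.

If the original product is unavailable, screen samples of pure, unsupported 0.45 µm nitrocellulose in the same way. Should none be clean, reduce the free RNA beforehand with slightly more RNase and longer 1 M salt washes, adding urea if the antibodies tolerate it. Check input libraries for foreign sequences too, since a membrane that retains little sample RNA can still carry contaminating RNA of its own.

Visible background need not produce false peaks, although this is less certain without size-matched input normalisation. Before rejecting the membrane or any data, prepare libraries on both products and compare fold-enrichment over input, significant peaks, and abundant and repetitive RNAs. If the membranes agree about as well as replicates do, retention is unlikely to be distorting the results. Once a membrane passes, stock up on that lot and test future ones against it.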